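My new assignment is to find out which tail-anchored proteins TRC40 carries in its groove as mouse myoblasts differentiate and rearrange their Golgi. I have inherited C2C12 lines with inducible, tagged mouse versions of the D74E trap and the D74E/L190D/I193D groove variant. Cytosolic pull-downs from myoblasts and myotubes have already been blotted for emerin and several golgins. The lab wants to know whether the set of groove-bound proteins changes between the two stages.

What does a band in the aspartate lane actually tell me? With human TRC40, that mutant sheds ordinary clients such as emerin yet keeps golgins bearing a central transmembrane histidine. Its groove may simply select differently. If I subtract that lane as background, I could erase the golgins at both stages and miss any change in them.

I should check the mouse transmembrane segments and write down which have central histidines. Those are my predicted survivors. Whether muscle has alternative insertion routes does not enter into it, because dispensability says little about how a protein binds.

Then I need a third line with the D74E/L190K/I193K equivalent. At each stage I will calculate client over bait and express it relative to D74E. Anything lost with aspartates counts as an ordinary groove binder. Anything kept with aspartates but lost with lysines is probably a charge-sensitive groove binder. Anything kept by both may be held another way.

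I am extrapolating from a few human golgins, so a histidine substitution in one mouse candidate should test the explanation.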